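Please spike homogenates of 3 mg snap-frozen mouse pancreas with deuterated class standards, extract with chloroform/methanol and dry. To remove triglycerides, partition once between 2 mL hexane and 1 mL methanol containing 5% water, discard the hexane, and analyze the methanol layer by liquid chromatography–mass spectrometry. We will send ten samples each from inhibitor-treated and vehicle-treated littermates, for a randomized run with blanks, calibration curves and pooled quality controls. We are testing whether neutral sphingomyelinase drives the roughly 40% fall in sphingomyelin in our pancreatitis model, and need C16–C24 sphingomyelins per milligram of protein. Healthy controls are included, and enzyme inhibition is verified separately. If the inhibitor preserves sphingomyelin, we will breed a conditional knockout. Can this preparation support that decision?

The decision requires that sphingomyelin survive the cleanup and that any losses be similar between groups. The hexane wash deserves the closest look, since that layer is discarded. Methanol containing 5% water forms a separate phase from hexane, and sphingomyelin's charged phosphocholine head and hydrogen-bonding backbone strongly favor it, whereas triglycerides favor hexane. A single wash should therefore leave most sphingomyelin in the analyzed layer. Ceramide recovery would be less secure, but ceramide is not the requested readout.

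A class standard may not track C24 species exactly, because longer chains are more soluble in hexane. However, a fixed fractional loss of any species cancels when groups are compared. Bias would require the samples themselves to alter the partition, for instance through differing fat content. Even if the entire 3 mg were fat, it would make up under 0.2% of the hexane layer, too little to change its solvent character appreciably. Standards added before extraction cover shared recovery losses, while randomization and pooled controls address drift.

Normalizing to protein avoids the dilution that edema causes in wet-weight measurements, and the healthy controls will show whether the deficit appears on that same basis. Ten animals per group should resolve a substantial rescue: assuming 20% variation between animals, the standard error of the difference would be about 9%, against a 40% fall.

Hydrolysis after thawing could mimic protection if the inhibitor remained active in the homogenate. Snap-freezing protects the tissue until then and chloroform/methanol stops the reaction, so the exposure is confined to homogenization, whose conditions are not specified. Finally, the inhibitor could preserve sphingomyelin indirectly or through another target, but that is what the knockout would test, so it is no reason to withhold that step.

The preparation can support the breeding decision. I recommend proceeding as planned, keeping the homogenates ice-cold and extracting them promptly.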